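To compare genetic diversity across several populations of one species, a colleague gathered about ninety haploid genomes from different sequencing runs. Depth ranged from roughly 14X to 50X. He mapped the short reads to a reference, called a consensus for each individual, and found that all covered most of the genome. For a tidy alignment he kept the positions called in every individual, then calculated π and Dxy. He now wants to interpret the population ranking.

The ranking should wait until he has redone the filtering. Shallow genomes tend to resemble the reference and each other too closely, probably because divergent reads map badly and callers lean toward the reference base. Nearly complete coverage does not prevent this.

His tidy alignment adds a second problem. Variable positions are the likeliest to go uncalled, and ninety genomes give each position ninety chances to fail. The filter may discard most real variation, weakening any depth trend while pulling everything toward the reference. He should restore those positions and select individuals instead.

1. Filter each genome independently. Start by excluding reads below mapping quality 20, calls below quality 30, heterozygous calls, positions within 5 bp of indels, and long tracts shared with relatives.
2. Divide each pair's differences by all sites called in both members, whether variable or not.
3. Graph each genome's depth against its distance to the reference and its mean distance to a fixed panel. The panel should be about equally related to every population, so ancestry cannot pose as depth.
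4. Put the minimum depth where the graph flattens. The supporting evidence comes from one species, so a borrowed threshold is unsafe.
5. Among qualifying genomes, average within populations for π and between them for Dxy, by chromosome arm.
6. For populations lacking two qualifying genomes, report π as a ratio to that of similar-depth genomes from one well-sampled population, using the same regions.
7. Graph the distances again. If the residual effect is comparable to the population differences, fit a curve f and multiply by f(standard depth)/f(observed depth).
8. Repeat without any admixed tracts or inverted chromosomes.

To see what his original filter cost, he can raise the required fraction of called genomes gradually while tracking polymorphic sites, π and reference distance. Falling per-site values reveal selective loss. Even after reanalysis, relative comparisons will be safer than absolute values.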